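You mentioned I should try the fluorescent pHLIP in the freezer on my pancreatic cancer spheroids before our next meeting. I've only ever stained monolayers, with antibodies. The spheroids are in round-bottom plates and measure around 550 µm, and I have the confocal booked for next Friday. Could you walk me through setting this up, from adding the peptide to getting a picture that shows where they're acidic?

Label them live, then image cryosections, because a confocal only sees about 50 to 100 µm into a spheroid. No permeabilisation or secondary antibody is needed.

- On Monday, check the variant, dye and stock concentration. Replace half the medium with twice-strength peptide for 2 µM final, and incubate for 24 hours in the dark. Avoid adding HEPES, which weakens the pH gradient. Use about ten spheroids, plus unlabelled ones and a non-inserting control peptide (K-pHLIP) if we have it.
- On Tuesday, collect them with wide-bore tips, rinse three times quickly in PBS, fix in 4% paraformaldehyde for an hour, wash, and leave in 30% sucrose overnight at 4 °C.
- On Wednesday, freeze each group in OCT. Book the cryostat now.
- On Thursday, cut 10 µm sections onto charged slides, dry for an hour, rinse, stain with DAPI and mount. Skip detergent, which can strip the peptide.
- On Friday, image the widest sections at 10x or 20x, keeping settings identical and avoiding saturation.

With variant 3, look for a moderate rim from surface sticking, a dimmer band beneath, and a much brighter core where inserted peptide accumulates. Your line may differ, so call a region acidic only where pHLIP rises and the control doesn't. This shows relative acidity rather than a pH value. Discount areas with fragmented nuclei, since dead cells trap peptide. If the core is dim, vary labelling time and spheroid size to tell poor penetration from weak acidity.

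If the cryostat is unavailable, image live spheroids in glass-bottom dishes, accepting that you'll only see the outer layers, where signal may just be sticking.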